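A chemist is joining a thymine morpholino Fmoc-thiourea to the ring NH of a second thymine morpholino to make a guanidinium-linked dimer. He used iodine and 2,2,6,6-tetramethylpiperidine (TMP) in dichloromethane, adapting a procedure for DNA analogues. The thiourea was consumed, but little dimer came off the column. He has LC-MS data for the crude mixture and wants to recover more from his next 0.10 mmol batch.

Counting consumed thiourea as dimer would wrongly put the loss on the column. Iodine and base convert a thiourea of mass M into a carbodiimide at M − 33.99 Da, whatever happens next. Capture by the morpholino, of mass A, gives M + A − 33.99. But TMP (141.15 Da) is also a secondary amine and competes despite its bulk. Its adducts become the major side products, so search for a neutral mass of M + 107.16.

Using less TMP still leaves a competitor present. It follows that the base should have no NH. N-Ethylmorpholine (NEM) is tertiary and cannot form a stable guanidine. It is also mild enough that a large excess raises the yield while Fmoc stays on.

As a starting point, dissolve 0.11 mmol of amine in 2–4 mL of dry dichloromethane. Add 0.12 mmol of iodine, then 1–2 mmol of NEM, and finally 0.10 mmol of thiourea. Stir at room temperature until the thiourea is consumed, confirm the dimer mass, wash with thiosulfate and purify. These amounts are suggestions, so compare 5, 10 and 20 equivalents of NEM to find where the yield plateaus.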